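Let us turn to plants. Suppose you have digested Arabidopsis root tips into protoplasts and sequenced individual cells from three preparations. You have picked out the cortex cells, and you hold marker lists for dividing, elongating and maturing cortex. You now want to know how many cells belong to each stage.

Your instinct may be to run SCANPY's `score_genes` and pick each cell's winner. But think about what gets subtracted. Controls come from 25 expression bins, and the highest bin is very wide. A marker near its bottom gets controls that are too strong, while one near its top gets controls that are too weak. Every list therefore carries its own offset, even when no genes are shared. Neighboring stages differ so subtly that this can hand them all one label.

So start with Adjusted Neighborhood Scoring. Combine the cortex cells from all preparations and order genes by mean log-normalized expression. Discard markers among the highest 50, since they cannot be matched. Take one list's genes out of that order, and slide a 100-gene window along the remainder. For each marker, keep the window whose average comes closest to its own. A cell's score is marker expression minus mean window expression, averaged over the list. Repeat for the other lists and choose the largest.

Remember that these scores are relative to the cells you included. Roots also develop gradually, so keep the continuous scores for studying transitions.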